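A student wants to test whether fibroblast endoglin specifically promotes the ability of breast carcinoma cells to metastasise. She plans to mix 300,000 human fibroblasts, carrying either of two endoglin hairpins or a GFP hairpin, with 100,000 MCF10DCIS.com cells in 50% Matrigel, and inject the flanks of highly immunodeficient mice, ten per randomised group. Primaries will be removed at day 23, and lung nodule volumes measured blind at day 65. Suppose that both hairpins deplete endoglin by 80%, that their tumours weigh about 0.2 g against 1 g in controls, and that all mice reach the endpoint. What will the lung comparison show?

If I picture myself as one of these carcinoma cells, I start in Matrigel surrounded by fibroblasts, and I have 23 days to multiply, reach a vessel and leave. In a control mouse, I end up in a gram of tumour. With endoglin-depleted neighbours, I'm in a fifth of that, probably with far fewer companions and fewer vessels within reach. Once the primary is removed, seeding stops, and any of us already in the lung have 42 days to grow, almost certainly without the injected fibroblasts.

So the final lung volume depends on how many of us were available to leave, as well as how good each was at leaving and settling. Could numbers alone be enough? If shedding roughly tracks tumour mass, an unchanged ability per cell would give up to about fivefold less seeding, somewhat less of a gap if the tumours diverged late. That is as large as the specific effect she might hope to find. Removing every primary on the same day equalises time but leaves this difference intact.

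I also wonder whether weight overstates the gap, since tumours contain stroma, fluid and dead tissue. It might somewhat, but that is unlikely to account for four fifths of the control mass. Two agreeing hairpins make an off-target effect unlikely, yet both shrink the primary, so they can't separate growth from spread.

I expect lower lung nodule volumes in both knockdown groups, plausibly severalfold lower, but that won't show that fibroblast endoglin specifically promotes metastatic ability. She could conclude that it supports primary growth, with reduced metastasis possibly following from that. Dividing by tumour weight won't settle it, because the relationship needn't be linear and the groups will barely overlap in size. She should add cohorts resected at matched tumour size, keep the interval from resection to lung analysis fixed, and count nodules as well as measuring volume. A deficit that persists despite the knockdown tumours having had longer to seed would support a specific effect.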